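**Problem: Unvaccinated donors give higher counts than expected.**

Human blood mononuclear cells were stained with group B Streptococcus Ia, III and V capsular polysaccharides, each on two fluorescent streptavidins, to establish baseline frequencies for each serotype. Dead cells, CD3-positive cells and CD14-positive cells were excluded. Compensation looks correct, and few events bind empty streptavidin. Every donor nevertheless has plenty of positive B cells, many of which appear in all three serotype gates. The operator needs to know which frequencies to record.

Sialic acid on these capsules can attach them to B cells independently of the antigen receptor, apparently through Siglecs. Because real B cells are binding the sugar itself, dump channels, empty streptavidin and double labelling cannot correct the count.

Repeat the stain, applying unlabelled anti-Siglec-9 at 10 µg/mL before the probes. Record a cell under a serotype only when it has both assigned fluorochromes and lacks all other probe colours. List multiple-serotype binders separately. The block has had little validation, so confirm against an unblocked aliquot that these decrease while single-serotype cells remain.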